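A tiny dose of an oncogene-carrying adeno-associated virus (AAV) is enough to produce a few brain arteriovenous malformations in mice. In tamoxifen-treated Cdh5-CreERT2 pups given Cre-dependent AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5 (P5), just 3×10⁷ genome copies (GC) per pup gives about two lesions per brain, and the mice reach adulthood. The seemingly low dose of 1×10⁹ GC gives dozens of lesions and shortens survival. An ordinary gene-delivery dose of 6×10¹⁰ GC kills the mice by P20.

Watch for this whenever you use a virus to start lesions and need only a few, in animals that must live on. The warning sign is a dose borrowed from a protocol meant for widespread expression. Even cutting that dose sixtyfold can leave you with crowded brains and a cohort that dies early.

The amount of mutant KRAS vector drives both lesion burden and mortality. The lesions depend on the mutant gene, and empty vector with tamoxifen produces none. One possible reason so little is enough is that newborn brain endothelium is especially susceptible to mutant KRAS.

Choose the dose from the number of lesions you want. For sparse lesions and adult survival, use about 3×10⁷ GC per pup, although the exact optimum may lie somewhat higher or lower. A workable schedule is retro-orbital injection under anaesthesia at P5, with 100 µg tamoxifen in corn oil given subcutaneously. Give controls empty vector and tamoxifen.

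The low dose produces true malformations, with feeding arteries and draining veins. It does not control where they form, so survey the whole brain.

The same nominal dose may act differently with your vector lot, so check it before committing a cohort. Inject one or two litters at 3×10⁷ GC, record deaths, and count lesions across whole brains at P42. Aim for most mice surviving with one to three lesions, and adjust the dose about threefold at a time if you miss that target.

These figures hold for this vector, mouse line and injection age, and the low-dose count applies to mice about six weeks old. If your endpoint is much later, follow the pilot's survival that far. With another gene, capsid, promoter, line or age, assume neither that these numbers transfer nor that your usual dose is safe, and pilot a series from your usual dose down to about 1×10⁷ GC.

Keep 1×10⁹ GC for experiments that need abundant lesions within two weeks. If you need a few lesions in an adult mouse, start at 3×10⁷ GC.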